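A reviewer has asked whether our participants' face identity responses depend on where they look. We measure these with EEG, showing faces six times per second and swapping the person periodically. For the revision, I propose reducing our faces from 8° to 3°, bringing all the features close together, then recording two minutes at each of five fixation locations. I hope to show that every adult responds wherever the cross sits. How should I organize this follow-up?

Keep your 8° faces and vary only the cross. They are already on the detection plateau, which begins near 6.7°. Dropping to 3° would sharply reduce the identity response without demonstrably equalizing locations. Around three quarters of participants would probably be significant in some places but not others, and only about one in seven everywhere, deepening the reviewer's concern.

Use both eyes in turn, the nose, the mouth and a point just below the nasion. For every recording condition, pool occipitotemporal channels and sum the identity harmonics, leaving out multiples of 6 Hz. Count a response when it stands more than 1.64 noise standard deviations above the mean of neighboring bins.

Do not promise universal success. Even with adequate faces, about a third of adults may miss somewhere, and mixed significance alone does not establish a gaze effect. Provided most pass throughout, look for baseline-corrected amplitudes over 2.5 scaled median absolute deviations above each person's median, then see whether they recur on another day. These expectations are approximate, so run a pilot, especially if your participants are older.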